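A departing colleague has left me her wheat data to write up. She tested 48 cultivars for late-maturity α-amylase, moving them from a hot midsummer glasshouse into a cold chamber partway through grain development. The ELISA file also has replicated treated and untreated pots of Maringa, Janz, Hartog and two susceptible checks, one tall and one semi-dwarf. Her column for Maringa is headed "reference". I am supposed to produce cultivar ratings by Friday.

Before adopting that reference, I should plot treated against untreated Maringa. Tall wheats with resistant LMA-1 alleles on 7B can become positive after a midsummer shock, which would make susceptible cultivars look acceptable. The evidence across labs is mixed, and this plot is my local test. Either way, Maringa will only describe baseline and severity.

The ratings should rest on Janz and Hartog, since they ordinarily withstand the treatment. Did they this time? I need to see little change from their untreated pots, and a clear gap up to both treated susceptible checks. Without that, Friday's report becomes a request to rerun.

If they held, I'll log-transform their treated optical densities and draw the boundary at mean + 3 standard deviations, marking it provisional until validated here. I'll also report the temperature drop.

I mustn't oversell the order. Warmth quiets semi-dwarfs on its own, yet with a shock it can heighten expression and change who ranks worst. Tall borderline failures get repeated, and summer-only failures get an unshocked follow-up at 22–23°C with 15°C nights.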